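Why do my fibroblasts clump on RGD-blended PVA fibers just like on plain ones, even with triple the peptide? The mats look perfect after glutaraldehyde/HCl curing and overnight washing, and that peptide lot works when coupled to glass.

Most likely the RGD is leaving in your overnight wash. Curing stabilizes the fibers without anchoring it, so the mat still looks perfect. The glass result suggests the peptide itself is fine. In order, I'd suspect:

- The peptide washes out. Small peptides escape swollen PVA easily, so tripling the load may just triple the loss.
- Curing ties some up. Glutaraldehyde can react with its amines, leaving whatever stays poorly presented.
- The remainder is buried inside the fibers, beyond the reach of integrins.

To retain it, put freshly cured mats directly into 1 M NaOH (corrosive) for 12 hours at room temperature, before any wash or quench. Then wash with medium until its pH holds. This applies to 10% PVA spun with 0.2% poly(acrylic acid) and 2% glutaraldehyde. Other formulations and retention over weeks are uncertain, so test a small batch.

Compare plain and blended mats, each soaked first in water or NaOH, with your RGD glass. At four hours, shake at 50 rpm for 10 minutes before counting, since cells stick weakly even to plain PVA. Then look for layers instead of clumps over two days. To distinguish loss from burial, check the first water wash by HPLC, since RGD alone won't show at 280 nm. Add a live/dead stain, as dead clumps would suggest residual aldehyde and call for longer quenching and washing.

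If NaOH doesn't help, couple the peptide after curing, which addresses all three causes. Quench plain cured mats with 0.1 M glycine, wash, and exchange into dry acetone. Activate with carbonyldiimidazole at about 20 mg/mL for an hour, rinse, then incubate overnight with 0.2 to 0.5 mg/mL peptide in pH 8.5 bicarbonate. Keep activation dry and avoid Tris, which competes for the sites. The peptide needs a free amine, ideally on a spacer. If spreading remains poor, couple fibronectin or gelatin the same way.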